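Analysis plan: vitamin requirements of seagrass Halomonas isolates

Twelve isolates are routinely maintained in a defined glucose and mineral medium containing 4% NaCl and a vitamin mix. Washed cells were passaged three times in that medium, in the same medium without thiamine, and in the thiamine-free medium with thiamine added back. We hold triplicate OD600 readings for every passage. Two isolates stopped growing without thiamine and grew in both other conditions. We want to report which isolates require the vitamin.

A hasty report can mistake a need for salt for a need for a nutrient when Halomonas has changed base medium, as from Marine Broth to LB. That situation calls for trying 8% and 2% NaCl first. Here, however, the base medium and all its salts are those in which the isolates already grow, and only a trace vitamin differs. We will therefore use the ordinary omission analysis, with no salt series. An isolate will be scored as requiring thiamine if growth consistently fails without it and is restored by adding it back.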